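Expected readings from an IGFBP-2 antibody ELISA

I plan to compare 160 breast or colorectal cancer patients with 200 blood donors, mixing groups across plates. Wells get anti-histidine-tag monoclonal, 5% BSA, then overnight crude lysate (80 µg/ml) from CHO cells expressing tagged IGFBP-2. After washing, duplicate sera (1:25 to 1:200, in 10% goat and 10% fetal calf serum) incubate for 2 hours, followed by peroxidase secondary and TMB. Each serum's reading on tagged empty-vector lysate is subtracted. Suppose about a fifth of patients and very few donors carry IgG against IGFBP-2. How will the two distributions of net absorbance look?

I first want to know whether the well holds enough antigen. If IGFBP-2 is roughly 0.01 to 0.1% of lysate protein, 100 µl supplies about 1 to 8 ng. The capture antibody can probably hold several nanograms, and overnight incubation is ample. That is enough for TMB detection, although strong sera may plateau at 1:25.

Could soluble IGFBP-2 compete the signal away? Human serum carries roughly a few hundred ng/ml, contributing about 1 to 2 ng per well at 1:25 and eightfold less at 1:200. Fetal calf serum might add a few nanograms or more of the similar bovine protein. These amounts are broadly comparable to the captured antigen, so I expect some attenuation and perhaps loss of weak positives. Erasing the signal would need a large excess of cross-reactive competitor, particularly as bivalent binding favours the surface. A few positives retested without calf serum would show the size of any loss.

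I also wonder whether patients react differently to the tag, hamster proteins or mouse capture antibody. Washing removes most of the lysate, and each serum's control well contains essentially the same residual proteins and monoclonal. Tag display may not match perfectly, but a false group difference would require reactivity that is both enriched in patients and specific to that mismatch. That seems unlikely to affect anything like a fifth of them. Subtraction will mainly add scatter for sera with high backgrounds.

I therefore expect two distributions that overlap heavily near zero, including some slightly negative values. Donors should form a tight cluster with a few high readings. Most patients should sit in that same cluster, with a right-hand tail of up to about 30 sera whose signals decline with dilution. The medians will differ little, and the clearest difference will be the proportion above a donor-derived cutoff, probably a little under a fifth of patients against a few percent of donors at most.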